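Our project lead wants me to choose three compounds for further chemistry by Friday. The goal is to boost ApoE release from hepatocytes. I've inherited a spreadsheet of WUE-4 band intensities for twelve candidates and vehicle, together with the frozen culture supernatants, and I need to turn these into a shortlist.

Normally I'd rank by intensity over vehicle, but that could discard our best candidate. WUE-4 sees sialylated ApoE poorly, even denatured, so a compound raising both release and sialylation might look inactive.

I'll first incubate equal portions of every supernatant, vehicle too, with and without neuraminidase for an hour at 37°C, then reblot them together. Once the upper bands have collapsed and further digestion adds nothing, I'll rank on digested signal relative to digested vehicle, within the linear range. Each compound could shift sialylation differently, so one correction factor can't rescue the spreadsheet.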